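Until enough time has passed, a slow response looks like a failed one. Endpoints taken from fast cases therefore underrate slow ones.

In rat brain slices, the ability to weaken synapses through slow stimulation emerges over hours after cutting, and takes longer in aged tissue. A test timed for younger adults shows an age deficit that largely disappears a couple of hours later.

In mice vaccinated with a virus carrying a tumor self-antigen, killer T cell responses to that antigen can build for weeks after the antiviral peak. Screening at the peak can discard a useful candidate. Neither delay is firmly explained, but both make lateness resemble inability.

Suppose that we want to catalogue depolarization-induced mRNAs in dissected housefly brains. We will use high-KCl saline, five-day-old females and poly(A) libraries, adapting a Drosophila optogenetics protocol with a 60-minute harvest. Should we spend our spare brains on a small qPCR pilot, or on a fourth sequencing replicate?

This endpoint is also inherited from another response.

| Case | Sets the deadline | May lag | Possible misreading |
|---|---|---|---|
| Slices | Younger tissue | Aged tissue | Capacity is lost |
| Vaccine | Antiviral response | Antitumor response | The antigen is useless |
| Brains | Light-driven induction | KCl-driven induction | Few genes respond |

In dissected Drosophila brains, KCl does induce activity genes more slowly than optogenetic firing, although nobody knows why. At 60 minutes, hr38 and sr rise weakly and most hits are stress genes, so about 90 minutes is the better harvest. In houseflies, a similar lag is only a suspicion.

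Choose the pilot to settle it. Start with 85–90 mM KCl, reducing NaCl equally, and lyse at 60, 90 and 120 minutes, with time-matched saline and freshly dissected controls. Measure the housefly counterparts of hr38, sr and a few heat-shock genes. Plan provisionally for 90 minutes, and sequence at the earliest time when activity markers clearly exceed controls and stress genes no longer dominate.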